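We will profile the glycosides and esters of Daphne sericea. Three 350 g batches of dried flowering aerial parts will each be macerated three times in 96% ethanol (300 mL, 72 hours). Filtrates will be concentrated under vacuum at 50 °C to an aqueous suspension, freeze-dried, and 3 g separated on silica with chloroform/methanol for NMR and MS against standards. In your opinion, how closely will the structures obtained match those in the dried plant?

Let's ask where a bond could break or form between the dried plant and the NMR tube. We start in 96% ethanol at room temperature, where plant glycosidases and esterases have very little activity. Ethanol can make ethyl esters over several days, but without a strong acid or base we expect only traces.

Next we concentrate, and as the ethanol leaves, our compounds sit in warm water with the plant's acids. Could the pH move far enough to hydrolyse them? For substantial loss within a few hours at 50 °C, we would need roughly pH 2 or below, or pH 9 or above. We have added no acid or base, and plant acids with their salts usually buffer at roughly pH 4 to 6, where ordinary esters and the coumarin and flavonoid glycosides typical of Daphne are stable. A pH strip on the suspension would confirm this, and freeze-drying then removes the water.

Silica is mildly acidic, so an unusually labile ester could rearrange, but a prompt chloroform/methanol column should leave the main constituents intact. Our 300 mL will barely wet 350 g of dry herb, so we should add enough to cover it, although that affects recovery and does not alter structures.

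We should therefore expect the isolated glycosides and esters to match those in the dried plant closely. We would check the origin of any minor ethyl or methyl ester before calling it natural, but the procedure is suitable for identifying the main compounds.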